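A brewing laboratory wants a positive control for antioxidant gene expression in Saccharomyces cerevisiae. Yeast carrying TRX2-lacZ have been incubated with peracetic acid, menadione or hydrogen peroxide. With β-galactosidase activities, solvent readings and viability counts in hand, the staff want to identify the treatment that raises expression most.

All three treatments are oxidants, and the signal depends on an oxidizable enzyme. Consider a simplified model in which a fraction p of control activity predates treatment. Treatment multiplies mRNA by M and translation per message by t, leaving a fraction s of all enzyme active. Then:

Enzyme fold = s × [p + (1 − p) × t × M].

Because s and t can vary between agents, enzyme fold need not rank M correctly. Solvent, viability and promoterless controls measure neither factor.

Therefore, measure M directly by quantitative RT-PCR in three independent cultures, with a steady reference and controls lacking reverse transcriptase. At near-perfect efficiency, M = 2^(ΔCt control − ΔCt treated), where ΔCt = Ct(target) − Ct(reference).

Neither factor is well documented here. Probe s by exposing untreated, reductant-free extract to each dose for the treatment time. Probe both through activity per lacZ transcript in identically treated yeast carrying an unregulated fusion. Use activity only when neither declines beyond replicate scatter. Dividing by extract retention cannot recover M, since intracellular exposure differs and p and t remain.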